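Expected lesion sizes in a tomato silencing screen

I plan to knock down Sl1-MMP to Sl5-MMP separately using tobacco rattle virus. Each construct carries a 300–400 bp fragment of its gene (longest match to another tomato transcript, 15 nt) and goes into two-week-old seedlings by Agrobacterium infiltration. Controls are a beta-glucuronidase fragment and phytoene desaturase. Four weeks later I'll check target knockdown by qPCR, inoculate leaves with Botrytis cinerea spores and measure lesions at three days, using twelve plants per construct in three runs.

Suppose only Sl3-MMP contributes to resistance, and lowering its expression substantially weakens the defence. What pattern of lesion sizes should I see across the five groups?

Let's start with what we compare each group against. Plants carrying the beta-glucuronidase fragment have had the same Agrobacterium infiltration and carry the same virus with a similar insert. Viral infection can shift defence responses, but that shift should be shared, so it largely cancels. The phytoene desaturase plants only show us that silencing is working, since bleached leaves would make a poor baseline for lesions.

Now, what might differ besides the intended gene? These are five relatives, so we should ask whether a fragment aimed at, say, Sl2-MMP could also lower Sl3-MMP. That would enlarge lesions in the wrong group, and the control wouldn't correct for it. But silencing works through small RNAs of about 21 to 24 nucleotides, and efficient knockdown generally needs near-complete pairing. Our longest match to another transcript is 15 nucleotides. An occasional imperfectly paired small RNA might have some effect, but we would need a substantial fall in Sl3-MMP to change the pattern, and that is unlikely with these fragments.

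We might also worry that silencing is patchy, leaving some inoculated tissue with normal expression. That would shrink the difference and widen the scatter, but it would only hide a substantial effect if knockdown were poor in most of the tested leaves. Four weeks is a reasonable interval for systemic silencing, and our qPCR will show whether it has worked in leaves of the age we inoculate.

So at three days we should see clearly larger lesions in the Sl3-MMP group, while the Sl1-MMP, Sl2-MMP, Sl4-MMP and Sl5-MMP groups all resemble the beta-glucuronidase control. The size of the increase will depend on the depth of knockdown, but its direction should hold across the three runs. With knockdown confirmed for each target, we can reasonably attribute the lost resistance to Sl3-MMP.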